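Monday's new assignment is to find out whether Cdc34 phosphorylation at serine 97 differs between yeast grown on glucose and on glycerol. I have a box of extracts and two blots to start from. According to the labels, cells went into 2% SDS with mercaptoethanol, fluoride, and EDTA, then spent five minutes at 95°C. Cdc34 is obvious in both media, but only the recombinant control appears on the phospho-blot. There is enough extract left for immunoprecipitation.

Using up that box is tempting, but I need to know whether its contents can answer the question. This site can become undetectable when cells are heated in SDS, even with inhibitors and a healthy total band. Immunoprecipitation might just give me another blank. The recombinant lane vouches for the antibody and says nothing about extraction.

My first experiment will compare preparations from a single flask.

1. I'll split a glucose culture, spin at 4°C, and put both pellets straight into liquid nitrogen.
2. One pellet will follow the old protocol. The other goes into about 300 µl of chilled 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, and 50 mM NaF with protease inhibitors. I can use 8 M urea if I need denaturing lysis.
3. I'll disrupt that second pellet with 0.5 mm glass beads, three times for a minute with rests on ice, aiming for 5 µg of protein per µl.
4. Once SDS loading buffer is in, half stays unheated and half gets 95°C for five minutes.
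5. I'll load 50 µg of all three on one gel and compare pS97 relative to total Cdc34. That ratio won't tell me occupancy.

Signal exclusive to the bead lysate would mean making fresh extracts for both media. If just the unheated half has it, I'll abandon heating. If both halves have it, another part of the old extraction is suspect. Three blanks would send me to a phosphorylated recombinant spike before lysis, and only afterward to enrichment or different growth conditions.

Any band must shift with tagged Cdc34 and vanish with phosphatase, and excess unphosphorylated Cdc34 must stay blank. I'll include a viable strain lacking the site if available.

I shouldn't write that heat strips the phosphate. Support for the effect is qualitative, involves one antibody, and leaves the mechanism open. My own comparison will decide which extraction I use.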